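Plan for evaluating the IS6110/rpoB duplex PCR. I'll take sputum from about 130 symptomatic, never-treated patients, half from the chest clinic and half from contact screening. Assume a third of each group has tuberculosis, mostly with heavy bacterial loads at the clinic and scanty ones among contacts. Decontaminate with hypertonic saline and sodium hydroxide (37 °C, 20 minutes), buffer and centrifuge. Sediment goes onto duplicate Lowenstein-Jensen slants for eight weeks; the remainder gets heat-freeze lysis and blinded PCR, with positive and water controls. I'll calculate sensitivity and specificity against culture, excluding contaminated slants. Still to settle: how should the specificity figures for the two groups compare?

Specificity here is calculated among culture-negative patients, so it depends on how many real cases culture misses. Alkali kills a substantial share of bacilli. Heavy clinic specimens will still grow, but scanty ones may not, even on duplicate slants. PCR can detect dead bacilli, helped by multicopy IS6110, and those correct detections will be scored as false positives.

Each group has about 22 cases and 43 non-cases. As a rough illustration, assume PCR gives no truly false positives. If culture misses one clinic case and PCR detects it, apparent specificity is 43/44, or 98%. If culture misses eight contact cases and PCR detects four, it is 47/51, or 92%. The gap depends on how many scanty specimens PCR catches, and chance could obscure it with groups this small.

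I'll add repeat sputum, liquid culture, radiology and follow-up for a composite reference, applied to everyone blind to PCR, and report the groups separately.

Expect lower apparent specificity among contacts, because culture misses more of their cases, even if true specificity is identical.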